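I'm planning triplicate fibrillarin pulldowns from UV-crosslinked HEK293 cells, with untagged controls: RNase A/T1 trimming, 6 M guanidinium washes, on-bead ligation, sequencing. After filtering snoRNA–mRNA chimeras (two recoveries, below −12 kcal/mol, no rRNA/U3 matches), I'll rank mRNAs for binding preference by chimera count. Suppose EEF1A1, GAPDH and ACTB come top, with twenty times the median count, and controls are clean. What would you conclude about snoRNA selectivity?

I wouldn't conclude that snoRNAs prefer those mRNAs. EEF1A1, GAPDH and ACTB are about what I'd expect at the top with no selectivity at all.

Chimera count depends on how much of a transcript is available as well as how readily it pairs. These three are among the most abundant mRNAs in HEK293, roughly a hundred times or more above a typical expressed transcript. A twentyfold excess of chimeras fits comfortably within that, and could even mean fewer contacts per molecule.

Do the safeguards rescue the ranking? Guanidinium removes most RNA that isn't crosslinked, but fleeting encounters in the cell still get crosslinked in proportion to abundance. Clean untagged controls show that recovery depends on fibrillarin, but they contain almost no snoRNPs to make chance chimeras with. Requiring two recoveries favours abundant transcripts, and short, accidental complementarity can reach −12 kcal/mol. Triplicates will reproduce the same bias.

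I'd get RNA-seq from matched cells, ideally including the nuclear fraction where fibrillarin works, and model expected chimera counts from mRNA abundance, length and snoRNA abundance. Then I'd rank individual snoRNA–site pairs by their excess over that expectation, looking for the same guide and site across replicates and better pairing than shuffled partners give. Mixing in lysate from another species would measure chimeras formed after lysis. Some sites on those three mRNAs may survive this, but their raw rank doesn't establish preference.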